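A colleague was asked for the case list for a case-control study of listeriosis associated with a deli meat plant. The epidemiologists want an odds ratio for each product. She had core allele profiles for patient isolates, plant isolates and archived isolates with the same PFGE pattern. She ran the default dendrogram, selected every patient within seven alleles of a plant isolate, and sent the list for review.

The list could contain unrelated patients, which would tend to weaken the odds ratios. An outsider can lie closer to outbreak isolates than some lie to one another, fooling both a cutoff and UPGMA clustering. Rebuild the tree by neighbor joining, which allows unequal rates, using summary (combined) or assembly-based calls. Root it on an isolate of the same sequence type with a different pattern. Provisionally enroll patients in the clade containing plant isolates and linked cases, then confirm even the closest matches with whole-genome MLST or SNPs before calculating anything.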